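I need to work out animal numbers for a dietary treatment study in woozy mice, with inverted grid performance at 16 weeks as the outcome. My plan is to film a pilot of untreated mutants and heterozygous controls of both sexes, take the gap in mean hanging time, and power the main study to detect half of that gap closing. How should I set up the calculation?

Woozy mice of this age hang about as long as controls, so there will be little gap for your diet to close. A calculation based on latency could demand enormous groups for an outcome that misses the impairment. What differs is behavior on the grid: mutants pause more, and controls release their hindlimbs roughly twenty times as often.

Have the 120 s pilot videos scored blind for latency, total immobile time and releases, meaning hindpaws off with forepaws holding. Try a 1 s minimum pause and check it against the coded footage, since 3 s could discard many pauses. If hang times differ, divide the scores by time spent hanging.

Use the pilot's immobility gap and standard deviation in your power calculation, with half the gap as the target effect. Immobile time separates the genotypes in each sex, whereas the release difference is established only with sexes pooled. Never count releases as errors, because a rise probably signals better function and you could score a benefit as harm.

Power the study on immobile time, and report releases and latency separately beside it.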